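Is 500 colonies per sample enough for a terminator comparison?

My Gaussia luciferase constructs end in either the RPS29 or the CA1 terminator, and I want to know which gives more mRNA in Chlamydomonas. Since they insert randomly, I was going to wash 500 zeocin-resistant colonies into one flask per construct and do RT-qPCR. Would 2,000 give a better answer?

Extra colonies won't help if most are silent, which is common. The transcript can then sit so near background that RT-qPCR misses differences luciferase would catch.

Test about 160 individual colonies per terminator for activity. Where few light up, recheck the five brightest from each construct and use those for RNA. Report that top-clone comparison and, separately, the percentage expressing, which terminators can also change.

Evidence here is limited and experiences are mixed, so include your washed pools and see whether they rise clearly above parental and no-reverse-transcriptase controls.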